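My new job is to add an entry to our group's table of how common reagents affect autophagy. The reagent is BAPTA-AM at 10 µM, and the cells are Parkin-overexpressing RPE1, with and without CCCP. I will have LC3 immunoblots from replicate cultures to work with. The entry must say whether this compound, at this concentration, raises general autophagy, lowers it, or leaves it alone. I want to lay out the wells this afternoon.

This dose makes me pause, because it causes trouble in mitophagy experiments. In these cells it markedly reduces general autophagic flux, so its block of mitochondrial clearance cannot demonstrate a mitophagy-specific need for Ca²⁺. For that question I would drop to 5 µM and look for support that did not depend on BAPTA.

My table, however, asks only what the compound does to general autophagy. Reduced flux would be the answer itself. Switching to 5 µM, where flux does not detectably change, would mean missing the effect I am meant to describe. An ordinary flux assay at 10 µM will do.

First, I will seed replicate wells for vehicle and 10 µM BAPTA-AM, each with and without CCCP. Solvent and treatment time will match throughout.

Second, I will run each of those four conditions with and without 200 nM bafilomycin A1, making eight. I need the pairs because the amount of lipidated LC3 reflects both production and breakdown. Blocking lysosomal breakdown reveals how much was being turned over.

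Third, I will blot for lipidated LC3 and normalize it to a loading control. Bafilomycin must clearly raise the signal in the vehicle wells. If it does not, I will fix the assay and repeat it.

Fourth, I will subtract the signal without bafilomycin from the signal with it in each pair. I will compare that rise between compound and vehicle, separately for cells with and without CCCP. I expect a clearly smaller rise with the compound in both cases.

Finally, I will word the entry as an effect of BAPTA-AM. Whether chelation itself causes the flux loss is unsettled, and these blots cannot reveal the cause. The table does not require one.

I am keeping 10 µM and setting up the eight conditions.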